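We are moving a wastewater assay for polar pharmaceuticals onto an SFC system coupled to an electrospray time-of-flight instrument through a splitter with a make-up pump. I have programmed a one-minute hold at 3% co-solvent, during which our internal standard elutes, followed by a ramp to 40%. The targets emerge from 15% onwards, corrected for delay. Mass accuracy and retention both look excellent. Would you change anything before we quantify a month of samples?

Yes, begin at roughly 11%, just under your earliest target. During that hold, the CO2-rich stream can make the electrospray sputter even with make-up running. Neither mass accuracy nor retention would warn you, yet an erratic standard area would degrade every reported value.

Interfaces differ and the benefit is not well established, so run six injections of spiked wastewater extract from both 3% and 11%, comparing the precision of standard areas, target areas and ratios. Verify early resolution too. Should the standard become unretained, pick a labelled one eluting among your targets.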